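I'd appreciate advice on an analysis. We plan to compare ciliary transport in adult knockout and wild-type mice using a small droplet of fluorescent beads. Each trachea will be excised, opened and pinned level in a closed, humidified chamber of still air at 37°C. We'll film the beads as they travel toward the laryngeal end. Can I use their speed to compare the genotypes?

Yes, use bead speed directly. Tracer movement can overstate ciliary function in a living mouse, where breathing also moves liquid. That effect varies among labs and is worth checking in live work. Your tracheas will lie in still air with no breathing motion, so you need no additional control for it.

Track beads in comparable regions, divide their displacement toward the larynx by elapsed time, and include stationary beads. Average within each trachea, treat each mouse as one replicate, and report the difference between genotypes as a difference in mucociliary transport.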